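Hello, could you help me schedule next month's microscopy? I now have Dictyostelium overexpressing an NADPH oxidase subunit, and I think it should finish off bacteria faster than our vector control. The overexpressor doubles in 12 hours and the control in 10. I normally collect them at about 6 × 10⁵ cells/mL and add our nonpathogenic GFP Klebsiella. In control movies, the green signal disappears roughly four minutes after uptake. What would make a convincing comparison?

Start by making your control slower, which you can do by harvesting denser cultures. Four minutes is just eight frames at 30-second spacing, so even a better killer could look much the same.

Spend the first week on the control alone, at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Commit to the lowest density where half the bacteria remain fluorescent at 15–20 minutes and the amoebae move and eat normally. Don't skip this, as the effect rests on one amoeba background and one bacterial strain.

Next, bring both lines to that density together. Seed at target / 2^(growth time/doubling time). For 3 × 10⁶/mL after 24 hours, that means 5.7 × 10⁵/mL for the control and 7.5 × 10⁵/mL for the overexpressor. Equal seeding would leave your control denser and could fake the result you want.

Book eight independent paired sessions, following about 30 bacteria per line. For each, calculate 100 × control/test area under the Kaplan–Meier curves over 0–75 minutes after engulfment. Values reliably exceeding 100, with similar phagocytosis and macropinocytosis, support faster destruction in dense cultures.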